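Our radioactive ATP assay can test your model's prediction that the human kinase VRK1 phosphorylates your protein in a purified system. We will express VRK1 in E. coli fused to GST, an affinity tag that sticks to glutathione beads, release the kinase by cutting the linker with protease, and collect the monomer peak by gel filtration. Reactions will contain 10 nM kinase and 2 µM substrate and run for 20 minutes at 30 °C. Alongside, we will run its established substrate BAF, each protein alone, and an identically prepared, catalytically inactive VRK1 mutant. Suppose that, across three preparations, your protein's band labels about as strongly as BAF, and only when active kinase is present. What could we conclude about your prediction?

The first thing to consider is whose activity puts the label on the band. A bacterial enzyme could travel through the purification, but it should accompany the inactive mutant too. That control, together with the substrate alone, also covers a contaminating kinase in the substrate stock and radioactive ATP simply sticking to the protein.

VRK1 also phosphorylates itself, both during expression and in the reaction, so its own labeling might be mistaken for product. However, your kinase-only lane shows where that signal runs and how strong it is. At 10 nM kinase against 2 µM substrate, there is also two hundred times less kinase available to label. Autophosphorylation would not plausibly explain a substrate band as strong as BAF.

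The tag could have mattered, since GST forms dimers and can hold attached kinases together, changing their behavior. You remove it and collect the monomer, though, and dilution to 10 nM favors staying monomeric. VRK1 is active without an upstream activating kinase, and 20 minutes at 30 °C is mild. Any gradual loss of activity would weaken the signal rather than create one, while BAF confirms that the enzyme works.

Finally, BAF could approach complete phosphorylation during the incubation, allowing a slower substrate to catch up, and the two proteins may have different numbers of sites. Similar band intensities therefore need not mean equal catalytic efficiency. But the prediction is only that VRK1 phosphorylates the protein in a purified system, which does not depend on matching rates. A low enzyme concentration and a short incubation already make this a reasonable test of that claim.

You could conclude with high confidence that the prediction is confirmed, and that human VRK1 directly phosphorylates the protein under these purified conditions. Labeling that recurs across three preparations, requires catalytically active kinase and reaches a level comparable to an established substrate is convincing evidence for exactly the question you set out to answer. Go ahead with the assay as planned.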